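Dim CD11b staining on harvested macrophages is easily read as low expression. Yet long, warm digestion to lift the cells from their dish lowers this surface marker, probably by cutting it, so the cells had more than the measurement shows.

Likewise, EDTA splits ribosomes by removing magnesium, but also shakes some proteins off the subunits. A true ribosomal protein then turns up in the light fractions and looks unattached. Both preparations subtract something that the living cell had.

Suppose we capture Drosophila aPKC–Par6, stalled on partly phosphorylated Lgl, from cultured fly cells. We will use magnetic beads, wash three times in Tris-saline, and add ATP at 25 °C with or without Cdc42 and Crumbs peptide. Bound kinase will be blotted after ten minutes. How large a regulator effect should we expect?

Here too a cleanup precedes the measurement, and weakly held material is the first to go. The washes correspond to the digestion or EDTA, and bound ADP to the lost protein. In the established aPKC assay, isolated complexes act as though mostly nucleotide-free, so ATP skips the slow ADP departure that the regulators appear to promote. Suspect the same in this preparation: extensive release in both tubes, and a misleadingly small effect. Unlike a cut marker, ADP can simply be resupplied.

1. Incubate half the beads with 10 µM ADP and 10 mM MgCl2, initially for 10–15 minutes.
2. Bring both halves to 16 °C and follow release with 100 µM ATP alone for 15 minutes. Loading should slow it sharply if the suspicion is right.
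3. If it does, measure regulation on loaded beads, adding the regulators immediately before ATP and comparing early rates.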